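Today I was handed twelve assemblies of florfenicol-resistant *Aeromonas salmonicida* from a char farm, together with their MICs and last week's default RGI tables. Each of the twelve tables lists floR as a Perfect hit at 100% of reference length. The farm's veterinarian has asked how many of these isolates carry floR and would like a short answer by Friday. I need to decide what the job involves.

Most people would simply count the floR rows in the existing tables, and I think that is right here.

That count goes wrong when a real gene differs slightly from CARD's reference and falls under its bitscore cutoff. In *Flavobacterium psychrophilum*, for instance, floR can be whole and 99% identical yet be classed as Loose, which default output leaves out. If any of my isolates lacked a floR row, I would rerun with `--include_loose`, look at identity and coverage, and compare with ResFinder before calling it negative.

But all twelve already have a Perfect, full-length match. The cutoff has hidden no carrier, because there is no negative call to question. Showing weaker hits could not change the total, and the veterinarian has asked about no other gene.

I will use the tables as they are and report floR in all twelve, noting the RGI and CARD versions. I will put the MICs alongside and say that they are consistent with carriage.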